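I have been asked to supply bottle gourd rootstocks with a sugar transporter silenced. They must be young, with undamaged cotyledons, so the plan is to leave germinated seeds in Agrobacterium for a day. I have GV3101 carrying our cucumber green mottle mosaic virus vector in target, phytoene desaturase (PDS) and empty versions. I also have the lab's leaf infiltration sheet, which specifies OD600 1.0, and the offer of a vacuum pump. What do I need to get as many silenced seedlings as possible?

I should dilute to OD600 0.4 and begin with a plain soak. The figure on that sheet belongs to a brief leaf infiltration, whereas my seeds will sit in bacteria all day. With such long contact, silencing often peaks at a low density, and using 1.0 could cost me around three quarters of my silenced plants. Overload may stress seedlings or trigger defences, though the cause is unproven.

I will grow each strain with antibiotics at 28°C for about 24 hours, then resuspend it in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. The stock volume I need is the final volume times 0.4, divided by the stock OD600. If the stock is at 2.0, making 50 mL takes 10 mL of stock and 40 mL of buffer. The germinated seeds get one day in this, and then I sow them.

The pump can wait, as can wounding, surfactant and cysteine. Soaking alone can be enough, and I want the density settled before trying anything harsher.

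The evidence for exactly 0.4 is thin, and our cultivar may differ. I will therefore set up replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, all soaked for the same time. Each needs an empty-vector partner at the same density, because heavy, prolonged inoculation can itself produce something resembling bleaching.

At about three weeks, I will count survivors and score true-leaf bleaching in the PDS plants. I will keep whichever density gives the most usable silenced seedlings per seed treated, so that dead seedlings count against a treatment.

Finally, counting white plants will not tell me how far the transporter transcript has fallen. Before handing over the rootstocks, I will check that by RT-qPCR in the relevant tissue at grafting age.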